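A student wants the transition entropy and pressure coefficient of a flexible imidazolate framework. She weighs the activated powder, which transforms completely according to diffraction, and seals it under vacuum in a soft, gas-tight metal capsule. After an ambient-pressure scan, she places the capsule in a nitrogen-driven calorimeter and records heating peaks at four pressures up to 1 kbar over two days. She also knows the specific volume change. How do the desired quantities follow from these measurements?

A peak arises when a transforming mass absorbs latent heat. If a fraction f of the loaded mass m transforms at temperature T, the integrated heat is Q = f m T ΔS(active). Hence ΔS(active) = Q/(f m T).

Along the phase boundary, the two phases have equal specific Gibbs energies. Preserving that equality requires Δv dp = ΔS(active) dT, so dT/dp = Δv/ΔS(active), where Δv is the specific volume change.

Combining scans assumes that they all describe the same solid. This can fail when pressurized gas enters the pores, lastingly shifting T and lowering f, partly through conversion to a dense polymorph. The recovered powder then needs its own ambient transition and phase fractions.

Here, however, the capsule is gas-tight. Nitrogen presses on its wall and never reaches the framework, so the initial characterization applies and f = 1.

The student should therefore use the ordinary analysis. She subtracts the baseline, calculates ΔS = Q/(mT) for each peak, and fits T against pressure with the ambient point included. Comparing the slope with Δv/ΔS provides the usual consistency check.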